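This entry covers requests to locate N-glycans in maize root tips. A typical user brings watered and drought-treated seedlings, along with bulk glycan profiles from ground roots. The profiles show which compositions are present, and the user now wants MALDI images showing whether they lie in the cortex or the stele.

1. Fix tips in 10% formalin for 24 hours, rinse, and process into paraffin. This matters most, because fresh-frozen sections can yield no glycans, perhaps through loss of uncrosslinked proteins.
2. Collect 7 µm sections from both treatments on one indium tin oxide slide, so they receive identical handling.
3. Bake, dewax and rehydrate, because wax blocks aqueous reagents.
4. Steam in citraconic buffer near pH 3 for 30 minutes to make the fixed proteins accessible.
5. Desiccate without exchanging the buffer for water. The digestion works best around pH 2.6.
6. Spray PNGase H+ at about 100 U/mL and incubate under humidity for two hours at 37°C. This enzyme also frees core α1,3-fucosylated plant glycans.
7. Apply CHCA and acquire positive ions at 50 µm to distinguish tissue zones.
8. Verify one section before running the batch, since the supporting evidence is sparse, comes from nodules and is inconsistent across laboratories. Require xylosylated and core-fucosylated glycans confined to tissue. If they are absent, review steps 1, 4 and 5.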